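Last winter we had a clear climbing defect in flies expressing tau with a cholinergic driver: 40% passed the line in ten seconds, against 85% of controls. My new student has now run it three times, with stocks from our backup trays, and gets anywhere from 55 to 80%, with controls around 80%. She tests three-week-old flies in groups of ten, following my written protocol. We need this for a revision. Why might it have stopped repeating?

My best bet is that some of her test flies aren't expressing tau, since the controls are steady while the defect comes and goes. A backup stock may be mixed or carry an unnoticed balancer, or some mothers may not have been virgins. Check the markers together, watch her sort progeny, and PCR a dozen individual test flies for both GAL4 and tau. If either is missing, rebuild from verified single pairs or request fresh stocks.

Next comes weaker expression, because cooler rearing reduces GAL4 activity and stocks can accumulate modifiers. Put a logger beside her vials and blot heads for tau, ideally against frozen flies from last winter. If tau is low at a true 25°C, replace the stocks.

If genotype and expression are fine, both of you should score the same coded vials. That exposes habits that protocols omit, such as how hard you tap.

Since aging takes three weeks, order replacements and start crosses now, including your original stocks if they survive. Use about ten vials per genotype, one sex, fresh food every two or three days, a fixed testing time, and no CO2 for at least 24 hours beforehand. Keep some flies to four weeks, when a milder defect may be clearer, and report the change in age if you use them.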